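A female mouse can struggle to breathe after a drug meant to excite her colon's sensory nerves. The drug's engineered receptor has been placed throughout the Piezo2 cell lineage, and lung nerves probably respond as well. In general, selecting by one marker takes in all its bearers, including those nobody had in mind.

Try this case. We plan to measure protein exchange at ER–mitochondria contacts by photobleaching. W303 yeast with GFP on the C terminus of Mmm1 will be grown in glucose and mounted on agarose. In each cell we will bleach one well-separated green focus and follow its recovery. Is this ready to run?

| Part | Mouse | Yeast |
|---|---|---|
| Selector | Piezo2 lineage | Mmm1 focus |
| Intended target | Colon nerves | ERMES contacts |
| Also included | Probably lung nerves | Foci away from mitochondria |

It needs revising. About 25% of cells with this tag contain foci lacking mitochondria and detectable partner subunits, and choosing isolated spots might favour them. Their recovery, whether faster or slower, would be attributed to contacts. The match is only one of logic, since their origin is unknown.

In mice the remedy is to restrict delivery, whereas here we can inspect each target. Add a matrix marker and, ideally, tagged Mdm12 or Mdm34. Before bleaching, take a stack at 0.2–0.3 µm steps, and choose only foci adjoining mitochondria. Confirm that association throughout recovery, and report the fraction excluded.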